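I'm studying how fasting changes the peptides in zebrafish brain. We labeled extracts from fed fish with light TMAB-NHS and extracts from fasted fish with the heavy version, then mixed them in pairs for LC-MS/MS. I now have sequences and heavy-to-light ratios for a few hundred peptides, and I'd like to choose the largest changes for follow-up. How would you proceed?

Filter by sequence before ranking. Contaminants in TMAB-NHS can iodinate Tyr and His and cyanylate Cys, and your light and heavy reagents may do so unequally, creating changes unrelated to fasting.

Search again, allowing +125.897 and +251.793 Da on Tyr and His and +24.995 Da on Cys. Then set aside every peptide containing any of these residues, whether or not a side product appears. Include the unmodified forms in that exclusion, because they are what the side reactions deplete. Rank the remaining ratios, and describe the excluded peptides as not assessed.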